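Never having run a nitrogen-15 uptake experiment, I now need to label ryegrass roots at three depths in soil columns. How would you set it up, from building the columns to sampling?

I'd inject labelled nitrate through side ports, labelling only one depth per column so that you know where the uptake came from. Five replicates per depth plus five unlabelled controls makes twenty columns. Add a few spares for checking roots and practising.

1. Cut 15 cm PVC pipe into 70 cm lengths, with mesh bases and polythene liners open at the bottom. Drill four ports around each at its assigned depth, say 10, 30 or 50 cm, and tape them over.
2. Pack moist, sieved, low-nitrogen sandy loam in weighed 5 cm layers to about 1.3 g/cm³ dry density, scratching each surface so roots cross easily.
3. Thin to ten plants per column, randomise, and grow for six to eight weeks, feeding lightly. Open a spare to confirm that roots have passed the deepest ports.
4. Water to about 70% of drained capacity the day before labelling, leaving room for the injection.
5. Dissolve 98 atom% nitrogen-15 potassium nitrate at 1.7 g/L and inject 5 mL per port, giving about 5 mg of label per column. Make a pilot hole with wire, dispense while withdrawing the needle, and reseal. Give controls unlabelled nitrate.
6. Harvest after 48 hours, watering minimally meanwhile. Cut the shoots, slice the soil into 10 cm layers, freeze a subsample of each, and wash out the roots. Handle controls first and clean tools between samples.
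7. Dry plant material at 60°C, weigh, grind finely and submit for isotope ratio mass spectrometry, telling the lab the expected enrichment.

Label recovered is tissue nitrogen multiplied by its atom fraction excess over the controls. Divide by the dose to compare depths.

Labelled ammonium sulphate is better if the label must stay tightly localised, although it gradually nitrifies. If you can only afford shoot analyses, allow five to seven days for translocation.

Before using any isotope, inject dye into a spare and slice it open to check for leakage down the wall.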